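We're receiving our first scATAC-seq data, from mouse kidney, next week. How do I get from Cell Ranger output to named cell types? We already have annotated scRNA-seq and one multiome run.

I'd use Seurat bridge integration, with the multiome linking your RNA labels to the ATAC cells.

1. Load the fragments into Signac. Start with over 1,000 fragments, TSS enrichment above 2 and nucleosome signal below 4, adjusting per sample.
2. Remove doublets with scDblFinder or AMULET.
3. Run GeneActivity (gene body plus 2 kb upstream) on both multiome and query. This can give better labels than peaks, probably because it is less sparse. Run TF-IDF on both and SVD on the multiome, usually keeping dimensions 2 to 30.
4. Normalize both RNA datasets identically, then run PrepareBridgeReference, FindBridgeTransferAnchors and MapQuery.
5. Check accessibility at Lrp2 (proximal tubule), Umod (thick ascending limb), Slc12a3 (distal tubule), Aqp2 (principal cells) and Nphs1 (podocytes).

If the multiome misses cell types, transfer labels directly using gene activity scores and CCA. You can rehearse this week by treating the ATAC half of held-out multiome cells as your query. Kidney may behave differently, so also try the multiome peaks (recount new queries using FeatureMatrix) and keep whichever better recovers each type's RNA labels.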